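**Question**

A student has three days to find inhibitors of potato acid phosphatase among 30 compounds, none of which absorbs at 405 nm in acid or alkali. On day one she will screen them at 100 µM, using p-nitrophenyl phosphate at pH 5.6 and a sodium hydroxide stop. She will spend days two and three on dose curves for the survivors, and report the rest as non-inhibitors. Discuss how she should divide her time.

**Model answer**

Coloured compounds often confound this assay, but these are transparent at the reading wavelength.

The timetable depends on an early, final cut made in just one environment. Where the response to a compound varies with the environment, such a cut removes candidates that would have succeeded elsewhere, and later care with the survivors cannot restore them. Her cut is the pH 5.6 screen, so she risks labelling true inhibitors as inactive.

A bacterial acid phosphatase can be stimulated by a ligand at its acidic optimum and inhibited by that ligand at pH 8. The evidence is slight and the mechanism unknown, so for a plant enzyme this is only a suspicion, which screening at both pH values would test.

She should use day one to establish linear time courses at pH 5.6 and in a phosphate-free buffer at pH 8, adding enzyme or time where activity is low. If no alkaline rate can be measured, she should use the highest workable pH and limit her claims accordingly. On day two she should test all 30 compounds in replicate under both conditions, dividing each blank-corrected rate by the vehicle rate at that pH. Dose curves can wait until day three, when every compound that inhibits under either condition is followed up at the pH where it worked.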